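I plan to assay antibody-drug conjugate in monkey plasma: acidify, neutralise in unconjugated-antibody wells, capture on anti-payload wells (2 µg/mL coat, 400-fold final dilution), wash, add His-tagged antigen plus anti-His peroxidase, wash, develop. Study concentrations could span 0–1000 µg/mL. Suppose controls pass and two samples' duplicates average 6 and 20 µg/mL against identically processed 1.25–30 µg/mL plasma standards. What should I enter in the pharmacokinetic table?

After 400-fold dilution, your standards span about 3–75 ng/mL in the well, and the two samples correspond to 15 and 50 ng/mL. A 1000 µg/mL sample would deliver 2.5 µg/mL, roughly 30 times the top standard, and could well saturate the capture antibody. Could such a sample hook back down and read as 6 or 20 µg/mL?

That would require excess conjugate to remain in solution with the detection reagents, tying them up and keeping them off the plate. Here, uncaptured conjugate is washed away before the antigen and anti-His peroxidase are added. More conjugate therefore fills more capture sites until the signal plateaus, and a very concentrated sample would read above the top standard and be repeated at a greater dilution. Adding the antigen and anti-His together does not change this, because their concentrations are the same in every well.

Both results lie within the curve, and the controls pass. The standards are expressed as plasma concentrations and went through the same acid treatment and dilution as the samples, so the 400-fold factor is already accounted for and should not be applied again.

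Enter 6 µg/mL and 20 µg/mL as the plasma concentrations of conjugated antibody.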